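Many bands appear when pre-B leukaemia proteins are blotted with antibodies against 9-O-acetyl-GD3. Since that antigen is a small lipid, one would predict an empty lane. Proteins probably bear similar sugars, which remain recognisable after electrophoresis and transfer.

Ubiquitin linked to a protein's cysteine is also expected to disappear during preparation. Provided it is abundant and reducing agents are omitted, its remnant can be identified by mass spectrometry even after boiling and digestion. Both methods need only a small feature to persist.

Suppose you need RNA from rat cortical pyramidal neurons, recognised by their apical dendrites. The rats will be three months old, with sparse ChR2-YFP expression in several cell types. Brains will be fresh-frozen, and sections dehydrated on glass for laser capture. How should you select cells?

The feature that might persist here is channel-bound YFP. Rejecting it untried for a nuclear label would forfeit the apical dendrite. Multipass fusions keep their outlines in mouse dentate gyrus, where air-drying erases soluble reporters. Rat cortex is untested, so check.

1. Air-dry an unfixed, known-positive 10–12 µm section for five minutes.
2. Apply 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute.
3. Look for dendrites at 40×. If they are distinct, capture using the fusion.
4. For projects needing only somata, pilot existing soluble tdTomato or EGFP before switching, with fresh embedding and sections kept frozen until rapid dehydration.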